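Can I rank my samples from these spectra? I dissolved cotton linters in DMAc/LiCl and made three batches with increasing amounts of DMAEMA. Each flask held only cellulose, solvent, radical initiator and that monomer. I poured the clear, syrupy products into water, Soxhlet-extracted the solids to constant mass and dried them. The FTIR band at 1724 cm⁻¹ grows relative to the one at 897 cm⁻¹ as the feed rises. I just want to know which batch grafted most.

Best answer: Yes, rank them by I(1724)/I(897). That ratio becomes misleading when a divinyl crosslinker such as methylenebisacrylamide makes insoluble PDMAEMA particles, which get locked inside the cellulose when water is added. Such mixtures need diluting, centrifuging and filtering before precipitation. Your flasks contained no crosslinker, so the free polymer consists of soluble chains, and your extraction is the appropriate cleanup. Go ahead with the spectra you have. Call the result a relative grafting index, since an ester band alone does not establish covalent attachment.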